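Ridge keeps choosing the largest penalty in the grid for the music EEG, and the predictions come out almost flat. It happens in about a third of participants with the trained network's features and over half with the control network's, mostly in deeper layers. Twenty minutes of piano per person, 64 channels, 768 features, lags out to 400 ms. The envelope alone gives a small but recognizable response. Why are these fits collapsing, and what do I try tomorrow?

Most likely you have too many predictors for a weak signal. At 100 Hz, your lags give about 31,000 weights per channel, and when they mostly fit noise, ridge correctly shrinks them toward zero. The envelope response suggests the EEG and its timing are basically sound.

Your grid may also stop too early, especially if deeper layers have larger activations. Tomorrow, start by z-scoring features on the training data, dropping near-constant ones and extending the grid by four to six orders of magnitude. Plot validation correlation against penalty, holding out whole pieces or long blocks. A positive peak or plateau means the fit is usable, since even good EEG predictions have tiny amplitudes.

Next, reduce each layer to 20 to 50 principal components, filter to about 1 to 8 Hz, downsample to 64 Hz and select one penalty across frontocentral channels. If only deep layers still fail, inspect their time courses, which may be too slow for your passband or shifted by padding and stride. Predicting the envelope from each layer is a quick check that it retains usable timing. If you made the control by shuffling trained weights, rebuild it with the default initialization, since shuffling can lose stimulus information and might explain its extra failures.

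As a fallback, fit envelope and onsets alongside the network components with banded ridge, so useless features can be suppressed separately. Compare any gain with circularly shifted features, and keep the collapsed participants in, since dropping them would bias the comparison between networks.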